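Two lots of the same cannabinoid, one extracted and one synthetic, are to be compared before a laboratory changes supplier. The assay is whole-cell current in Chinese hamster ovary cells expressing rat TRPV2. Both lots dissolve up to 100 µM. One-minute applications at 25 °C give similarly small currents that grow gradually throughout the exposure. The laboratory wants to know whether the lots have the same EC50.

Declaring the lots equally potent would mistake unfinished responses for steady-state ones. To see why, approximate the current after an addition as

I(c,t) = Iss(c) × [1 − exp(−t/τ)],

where c is concentration, Iss is steady-state current and τ is the response time constant. When t is much shorter than τ, this reduces to Iss × t/τ. Because τ can vary with concentration, the curve mixes potency with speed. Reaching 95% of Iss takes about 3τ.

Enlarging Iss does not remove the bracketed term, and solubility rules out higher doses. Heat priming supplies a larger response, but it can remain too slow at 25 °C. Warmth alone leaves it small. The procedure therefore needs both.

1. Use calcium-free solutions containing 5 mM EGTA in the bath and 10 mM in the pipette. Take one cell from each coverslip, because its neighbors are heated too.
2. Break in at 25 °C and clamp at −70 mV. With no agonist present, ramp once to about 60 °C at 5 °C/s, confirming a sharp inward current near 55 °C.
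3. Maintain a subthreshold 42 °C from then on.
4. Clamp at 0 mV, sweep from −100 to +100 mV at 0.4 V/s each second, and establish a stable baseline.
5. Give 10, 30, 60 and 100 µM of one lot, each until the current stops changing. Add doses in the steepest region.
6. Subtract the warm baseline and fit Iss = Imax/[1 + (EC50/c)^h], with Hill coefficient h, separately for each lot at −100 and +100 mV.
7. Repeat the heating with vehicle and with untransfected cells to expose drift and leak.

Compare the results as apparent EC50 values for primed channels at 42 °C, provided both curves level off. That temperature is a working choice supported by little data, so verify the plateaus in pilot cells.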